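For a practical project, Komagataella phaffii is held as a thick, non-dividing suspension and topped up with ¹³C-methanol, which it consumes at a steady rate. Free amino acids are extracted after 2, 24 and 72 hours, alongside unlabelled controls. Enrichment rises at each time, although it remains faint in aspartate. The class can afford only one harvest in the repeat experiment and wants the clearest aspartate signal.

Free amino acids are continually replaced, so they stay labelled only while cells have the energy to keep assimilating tracer.

**Question 1. When can waiting longer weaken the signal?**

This can happen when non-growing yeast have formate as their only energy source. Each formate yields one NADH, and the cells probably starve, allowing unlabelled biomass carbon to dilute the pools despite refeeding. Such cultures are best harvested at around a day, while they are still consuming formate.

**Question 2. Does that reasoning apply to this suspension?**

It does not, because these cells receive methanol, which yields up to twice as much NADH and can sustain labelling for three days without growth. Their steady consumption and rising enrichment agree with that.

**Question 3. Which harvest should the class repeat?**

They should take the 72-hour harvest and keep feeding as before. After the usual isotope correction, they should subtract aspartate's M+0 fraction from that of the unlabelled control, accepting a difference larger than both measurement error and replicate scatter. Stopping earlier would only sacrifice signal.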